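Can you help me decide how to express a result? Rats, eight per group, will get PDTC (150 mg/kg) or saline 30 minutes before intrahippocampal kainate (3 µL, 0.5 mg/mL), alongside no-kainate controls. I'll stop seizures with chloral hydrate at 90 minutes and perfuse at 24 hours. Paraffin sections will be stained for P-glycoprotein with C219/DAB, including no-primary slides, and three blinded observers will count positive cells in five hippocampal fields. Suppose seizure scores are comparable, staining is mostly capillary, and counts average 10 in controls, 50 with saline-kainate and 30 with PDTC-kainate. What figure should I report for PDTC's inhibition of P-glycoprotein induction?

DAB counting scores a cell as positive once its staining crosses a visible threshold. Hippocampal P-glycoprotein sits mainly in capillary endothelium, so a rising count after seizures largely reflects more endothelial cells crossing that threshold. Your controls give the baseline, and induction is the excess above it.

A count could also fall because the cells themselves have gone, which is worth considering in a kainate lesion. Here, though, PDTC would have to remove about 40% of the otherwise positive, mostly endothelial cells within a day, beyond any loss in the saline group. Kainate mainly kills neurons, while the capillary bed remains largely in place at 24 hours, and both groups had comparable seizures stopped at the same time. Cell loss is therefore an implausible explanation for a difference this large.

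Report 50% inhibition of induction. Kainate adds 40 positive cells with saline (50 − 10) and 20 with PDTC (30 − 10), giving (40 − 20)/40. The 40% obtained by comparing 30 directly with 50 is the reduction in total count, which includes the baseline.

Average the fields and observers to one value per rat, and give the three group means with a confidence interval for the inhibition, using eight animals per group. Suitable wording would be: “PDTC pretreatment reduced the kainate-induced increase in P-glycoprotein-immunopositive cells by 50% at 24 hours, with comparable seizure scores.”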